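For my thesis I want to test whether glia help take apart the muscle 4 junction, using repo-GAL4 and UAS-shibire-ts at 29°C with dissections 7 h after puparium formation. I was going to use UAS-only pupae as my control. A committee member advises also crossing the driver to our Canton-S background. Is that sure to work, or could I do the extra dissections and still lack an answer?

Yes, it will show how much arrest occurs without shibire, and you need that number. In your conditions, repo-GAL4 heterozygotes fail to dismantle half or more of their junctions by 7 h. UAS-only pupae look almost normal, so omitting the cross would make you attribute all that arrest to blocked endocytosis.

The cross won't lower the baseline, however. If the shibire animals reach complete arrest, glia may contribute, but the ceiling will conceal how much.

Raise the experimental cross and both Canton-S control crosses together at 18°C, shift white pupae, and score several per genotype blind. Present both controls and measure shibire's effect from the driver-only level.

If little room remains above it, sample several times through head eversion, noting that event and gas bubble formation. Should the driver's excess vanish at matched stages, compare every genotype by stage. Should it remain, backcrossing or switching glial drivers is worth trying, though neither is a proven fix, and you would then measure the baseline afresh. Take the advice and include the cross in your first batch.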